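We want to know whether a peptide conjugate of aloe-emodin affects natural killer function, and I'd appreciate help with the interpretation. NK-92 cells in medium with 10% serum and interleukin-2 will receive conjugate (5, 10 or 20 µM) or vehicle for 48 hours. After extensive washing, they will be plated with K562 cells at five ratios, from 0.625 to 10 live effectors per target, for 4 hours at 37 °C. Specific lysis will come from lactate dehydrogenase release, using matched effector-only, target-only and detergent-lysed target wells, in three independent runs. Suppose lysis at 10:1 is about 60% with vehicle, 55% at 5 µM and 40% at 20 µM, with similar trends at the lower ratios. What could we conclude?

Lactate dehydrogenase release works best with healthy, unpigmented cells. It assumes that extra enzyme in a coculture comes from targets and that nothing distorts its detection. Here the effectors have been exposed to a coloured, potentially cytotoxic anthraquinone, so both assumptions deserve examination.

Treated NK-92 cells might leak more enzyme, which matters when they outnumber targets tenfold. However, matched effector-only wells subtract that release for each treatment and ratio, as well as the serum background, and plating by live count prevents simple cell loss from masquerading as poor killing. Extra effector death on target contact would raise apparent lysis, so it would not explain the decrease. The similar trend at lower ratios, where effector background is smaller, also argues against a subtraction artefact.

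Carried-over conjugate could absorb light or inhibit the detection reaction. Yet after extensive washing, the supernatant should contain only a small fraction of the original 20 µM, and any added colour also appears in the effector-only wells. Residual compound would have to suppress about a third of the target-derived signal to explain the result, which is unlikely.

Finally, cells counted as live may still be stressed or entering apoptosis after 48 hours. That is plausible with aloe-emodin, but it would be a cause of reduced killing and would not make the measurement false. Annexin V staining and a degranulation assay would help identify the mechanism.

The supported conclusion is that conjugate pretreatment reduces NK-92 killing of K562 cells per live effector plated. At 20 µM and 10:1, the reduction is about 20 percentage points, or one third, while the five-point difference at 5 µM suggests little effect. The pattern is consistent with dose dependence, although it does not establish selective inhibition of the killing machinery or the same effect in primary natural killer cells.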